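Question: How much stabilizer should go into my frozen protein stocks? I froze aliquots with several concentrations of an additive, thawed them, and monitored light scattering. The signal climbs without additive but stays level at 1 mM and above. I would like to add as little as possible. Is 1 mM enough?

Best answer: Post-thaw scattering is dominated by the biggest particles, which may have formed before you pressed start. If they simply stop growing, the signal stays level even with most of your protein insoluble. A dose that low helps some proteins and leaves others almost entirely precipitated, so measure yours. Centrifuge thawed aliquots hard and calculate the loss, 1 − A/A₀, from supernatant (A) and never-frozen (A₀) protein absorbances. Pick the dose giving zero loss. For sugars, polyols or cyclodextrin, search up to tens or hundreds of millimolar; keep polysorbates submillimolar.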